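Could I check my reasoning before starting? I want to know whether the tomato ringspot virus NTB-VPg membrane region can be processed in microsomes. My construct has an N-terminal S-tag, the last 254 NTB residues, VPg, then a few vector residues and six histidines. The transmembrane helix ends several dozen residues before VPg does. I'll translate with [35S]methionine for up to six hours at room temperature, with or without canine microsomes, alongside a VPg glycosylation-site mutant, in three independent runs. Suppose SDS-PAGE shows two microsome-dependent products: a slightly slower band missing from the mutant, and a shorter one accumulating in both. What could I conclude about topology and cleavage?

I'll start with what the microsomes contribute. Their glycosylation machinery acts in the lumen, so a slower band that needs both membranes and the VPg acceptor site places that site inside the vesicles. They also supply signal peptidase, whose active site faces the same side.

Could the histidines and vector residues force that orientation? They would have to override the helix and its flanking charges, yet they lie several dozen residues away, are made last, and histidine is mostly uncharged at translation pH. Insertion should be under way by the time they leave the ribosome, so I think reversal is unlikely. The S-tag is more distant still.

Next I wonder whether six hours with lysate and membranes simply degrades the protein. The membrane-free reaction covers lysate proteases, internal initiation and premature termination. A contaminating microsomal protease remains possible, but one discrete, accumulating product fits specific processing better, although the long incubation says little about its rate in plants. The label reveals only methionine-containing fragments, and a small VPg-containing piece could run off the gel, so I wouldn't be troubled by a missing partner band. If the shorter product migrates identically in both constructs, it is probably the N-terminal portion, lacking the glycosylation site.

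I would conclude that at least some molecules insert with VPg in the lumen, and that the region undergoes membrane-dependent cleavage that does not require VPg glycosylation. Signal peptidase cutting on the luminal side of the helix is the likeliest explanation. Naming the enzyme and exact bond would take an inhibitor or cleavage-site mutants, while S-tag detection would identify the fragment. Your reasoning holds for this construct in microsomes, without establishing that every molecule has this orientation or that the same processing occurs during plant infection.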